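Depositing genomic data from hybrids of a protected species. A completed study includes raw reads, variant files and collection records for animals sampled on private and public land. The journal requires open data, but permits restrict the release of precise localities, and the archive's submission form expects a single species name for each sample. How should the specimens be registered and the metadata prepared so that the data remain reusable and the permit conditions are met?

Register the animals as hybrids, release the genetic data openly with generalised localities, and keep exact locations in a separate restricted record. Journals commonly accept this for protected species, but get the permitting agency's written agreement on the public resolution first.

Create one BioProject and one BioSample per animal, with reads in SRA or ENA and variants in the European Variation Archive. Their shared taxonomy accepts hybrid names in the form "Genus species1 x Genus species2", which satisfies the single organism field. If yours is absent, request it from the helpdesk a few weeks ahead. Use species names for unadmixed parental samples, and ask about a genus-level "sp." entry if parentage is uncertain. Put hybrid class, ancestry proportion and assignment method in additional attributes.

Report location at the level the permits allow, such as state, county or a grid of 0.1 to 1 degree. Generalise rather than randomly shifting points, which others may mistake for real sites. Where coordinates are required, use the checklist's missing-value term, such as "restricted access", and explain why. Apply the same rule to public and private land, and omit landowner names. Neutral site codes preserve population groupings, and sex, tissue, collection year and voucher number keep the samples useful.

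Lodge the exact coordinates and site key with a museum, agency or institutional repository that can handle requests after you move on. The data availability statement should give the accessions, what was withheld, why and how to apply. If the permits also restrict sequences, agree on controlled access with the editor before uploading.

Include a README naming the reference assembly and filters, plus a table linking VCF sample names to accessions. Before release, check filenames, read groups, VCF headers, photograph GPS tags, maps and linked museum records for localities, since public copies cannot reliably be recalled.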